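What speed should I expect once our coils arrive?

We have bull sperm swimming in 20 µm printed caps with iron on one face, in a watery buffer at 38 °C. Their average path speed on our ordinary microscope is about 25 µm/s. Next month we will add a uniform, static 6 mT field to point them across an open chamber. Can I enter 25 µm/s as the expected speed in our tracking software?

A capped sperm's speed depends on how its head is restrained, and a steering field is one of the restraints. Enter about 1.6 × 25 = 40 µm/s, and leave room for faster individuals.

Expect the tail to beat at the same rate while each beat carries the cell farther. The likely reason is that resisting head yaw, the side-to-side swing, changes the shape of the flagellar wave. That explanation is inferred, and the factor has little data behind it, so check it when the coils arrive.

Take three-second clips at roughly 500 frames per second, at both zero and 6 mT. Average the positions over 0.1 seconds to get speed, and read beat frequency from the bending of the tail. Then compare frequency and speed divided by frequency separately. The gain should appear in the second quantity.

Also follow one cell while toggling the coils. It should speed up and slow down reversibly, while empty caps should stay put. Turning the field up to 10 mT is unlikely to buy much more speed.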